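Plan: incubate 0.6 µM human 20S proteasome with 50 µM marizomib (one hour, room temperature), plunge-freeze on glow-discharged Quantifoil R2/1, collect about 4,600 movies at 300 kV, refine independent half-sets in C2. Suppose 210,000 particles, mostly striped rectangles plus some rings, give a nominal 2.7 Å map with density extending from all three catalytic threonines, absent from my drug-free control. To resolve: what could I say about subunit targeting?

My first thought is whether all those rectangles mean missing views, since a nominal 2.7 Å can conceal directional smearing. The rectangles are side views and the rings are end views. Barrels lying on their sides at different rolls about the long axis sample essentially all of Fourier space, and this nearly sevenfold barrel has little reason to settle on just one face. It would take a strong preference in roll to cause trouble, so this distribution is favourable, as a directional FSC should confirm.

Next I ask what differs from the control besides the drug. Separate grids can differ in ice, orientations, resolution and perhaps solvent, so their errors need not cancel. A much blurrier control could hide an ordered water beside Thr1. But those differences would hardly create a ligand-sized feature continuous with the nucleophile in three distinct pockets. Nor would C2 copy density among them, since it averages each subunit only with its equivalent in the other half. Comparing maps at matched resolution and sharpening is sufficient.

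Finally, I consider what the exposure can distinguish. Six sites per particle gives 3.6 µM sites, so the drug is in about fourteenfold excess. With an essentially irreversible inhibitor and an hour to react, even slow sites can fill. That suits finding which sites can be modified, although it erases differences in rate.

I would say that marizomib covalently engages all three catalytic subunits, the caspase-like β1, trypsin-like β2 and chymotrypsin-like β5, after one hour at 50 µM. At 2.7 Å, I would expect to model the ring-opened adduct esterified to each Thr1 and compare its pocket contacts. Ranking the subunits, or claiming that all three are hit at therapeutic exposure, would need activity measurements across concentrations and times.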